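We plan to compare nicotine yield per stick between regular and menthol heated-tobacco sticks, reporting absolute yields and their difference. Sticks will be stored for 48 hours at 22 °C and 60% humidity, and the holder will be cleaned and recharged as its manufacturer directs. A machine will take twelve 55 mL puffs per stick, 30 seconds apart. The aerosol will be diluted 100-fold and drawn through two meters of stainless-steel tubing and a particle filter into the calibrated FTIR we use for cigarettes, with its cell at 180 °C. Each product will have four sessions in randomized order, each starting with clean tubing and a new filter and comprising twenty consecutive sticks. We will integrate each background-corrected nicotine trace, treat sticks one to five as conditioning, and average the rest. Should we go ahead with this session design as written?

We have storage, holder condition and puffing standardized, and randomized sessions with clean tubing deal with drift and carryover between products. What remains is whether the nicotine leaving the stick reaches the cell.

It starts largely in droplets of water, glycerol and propylene glycol. On dilution, some evaporates and can adsorb to two meters of steel, while whatever stays in droplets lands on the filter. Only the cell is described as heated, and its 180 °C cannot recover anything held upstream. Calibration for cigarettes doesn't establish transmission of this different aerosol.

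Could five conditioning sticks take care of that? They might bring the steel near equilibrium, but the filter keeps collecting glycerol-rich liquid, which can absorb nicotine vapor and release it later. Its capacity may grow with every stick, so sticks six to twenty need not reach a plateau, and even a flat response could hide a steady loss. Slow release between sticks could also be subtracted as background.

Would the loss at least cancel in the difference? An equal fractional loss would shrink the difference too, and menthol or a different humectant load could make the fractions unequal. Four sessions would just repeat that bias, since each restarts the same loading history.

So we shouldn't go ahead as written. We should heat the dilution stage, tubing and filter to about the cell temperature, so that the droplets evaporate and nicotine arrives as vapor. Before the main comparison, we should run one twenty-stick session per product and compare early, middle and late FTIR yields with matched sticks collected directly at the mouthpiece on a pad with a backup trap and assayed by GC. That tells us the recovery and how many conditioning sticks we really need.

We can be fairly confident that an unheated path would read low, though the size of the loss, and whether menthol changes it, remain unknown.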